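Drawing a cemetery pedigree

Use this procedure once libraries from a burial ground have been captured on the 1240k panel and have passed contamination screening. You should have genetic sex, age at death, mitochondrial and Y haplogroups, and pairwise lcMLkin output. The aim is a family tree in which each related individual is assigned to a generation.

The usual approach sorts first-degree pairs by k0, the genome fraction with no allele identical by descent, expecting zero for parent and child and about 0.25 for siblings. However, an inflated estimate can put a parent and child inside a clean sibling cluster, even above 500,000 SNPs each. The frequency and cause are not established, although genotype errors can imitate unshared DNA. **Complete steps 1–4 routinely, without waiting for a contradiction in the tree.**

1. Where both people exceed about 500,000 SNPs, impute each separately with GLIMPSE and run ancIBD. For all pairs, plot the number of segments above 12 cM against their summed length. Parent and child share almost all the autosomes in a few very long segments, while siblings share about three quarters in more fragments.
2. Plot pseudo-haploid mismatches per overlapping SNP along every chromosome, because this check avoids imputation. Let b be the site's unrelated mean. Both relationships average 0.75b, but only siblings have long stretches at b and 0.5b as well.
3. Begin with 1 Mb windows and enlarge them until sqrt(p(1−p)/n) is well below 0.25b, where p is the mismatch rate and n the SNP count. Otherwise, noise blurs the levels. Compare with secure pairs of both kinds at similar coverage.
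4. Let the checks overrule k0 when they agree. If they conflict or data are sparse, report an unresolved first-degree relationship, since guessing could erase a generation.
5. Put siblings in one generation and parents one above their children. Find the direction through other relatives: without inbreeding, a child is related to both parental families, but neither parent to the other's. Death before puberty excludes parenthood, whereas adult ages settle nothing. Leave undecided directions open.
6. Test the tree against all remaining pairs, because misplacement changes predicted sharing. Examine runs of homozygosity too, as close inbreeding alters those predictions.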